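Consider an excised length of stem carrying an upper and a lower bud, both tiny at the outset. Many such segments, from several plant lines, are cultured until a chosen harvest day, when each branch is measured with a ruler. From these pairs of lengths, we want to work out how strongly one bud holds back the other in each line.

Most people would first divide the longer length by the total, reading 0.5 as weak competition and 1 as dominance. But each length is approximately average growth rate multiplied by growth duration, and starting time appears nowhere in that product. A bud suppressed until its rival stops can therefore reach the same length and yield 0.5 too. To recover the missing order, measure daily and trace upper against lower length for each segment. A low ratio supports weak competition only if the trace runs diagonally. Hugging an axis before turning inward reveals buds growing in succession.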